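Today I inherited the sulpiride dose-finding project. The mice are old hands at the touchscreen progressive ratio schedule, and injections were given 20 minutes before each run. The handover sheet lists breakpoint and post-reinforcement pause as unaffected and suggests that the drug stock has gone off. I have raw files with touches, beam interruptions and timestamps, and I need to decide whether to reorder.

What would a working stock look like at marginal exposure? It could look exactly like this sheet. Both listed measures come from a drilled, cued routine, which may carry on normally while a dopamine antagonist cuts down the animals' wandering. I need a measure of something they were never taught.

I'll take front and rear interruptions separately and divide each by run length, because a mouse that quits later has longer to accumulate counts. Then I'll pair each animal's drug rates with its vehicle rates from the same block. My expectation is that movement will be down even though work output held.

If so, I have evidence of an active drug and little reason to blame the bottle. Sulpiride gets into the brain poorly, so I would next keep the dose and try waiting 40 minutes. If the rates are flat too, both exposure and stock remain open questions.

Support for this pattern is narrow, and reduced movement wouldn't establish a central action. I'll cross-check with raclopride against fresh vehicle sessions.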